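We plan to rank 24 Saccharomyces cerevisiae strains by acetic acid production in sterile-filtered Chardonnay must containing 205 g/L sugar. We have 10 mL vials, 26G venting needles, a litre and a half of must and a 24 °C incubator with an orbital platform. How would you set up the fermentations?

Stuck fermentations are the usual fear, but at your sugar level these vials normally reach dryness. I would think harder about having so little liquid beneath a vented headspace. Moving a small volume speeds its exchange with the gas above, so a step meant to even things out can change what the cells receive, and by a different amount in each vessel.

Your orbital platform could do this, probably by supplying oxygen. Scatter would blur the ranking, and the acetic acid values would partly reflect aeration. Shaking 5 mL tends to lower them, whereas shaking 3 mL can push both acetic acid and acetaldehyde far above wine levels, despite normal mean CO2 curves.

Use 5 mL per vial and leave the platform off, which is the most repeatable setup tested. Results differ between labs, so first run four strains with six replicates, both static and shaken. Calculate each trait's coefficient of variation within strains, average across strains, and keep the condition with the lowest totals for kinetics and for metabolites.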